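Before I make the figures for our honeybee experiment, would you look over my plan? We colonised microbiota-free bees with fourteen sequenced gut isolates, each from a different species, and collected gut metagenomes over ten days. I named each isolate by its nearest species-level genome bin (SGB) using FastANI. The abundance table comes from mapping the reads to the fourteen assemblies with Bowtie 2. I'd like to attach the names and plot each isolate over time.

A marker-based profiler names organisms by the marker genes it detects, which can point to a different SGB from the one nearest by whole-genome similarity. That matters when isolates are joined to a table from a tool such as MetaPhlAn, and it is the reason for profiling simulated isolate reads before such a join.

Your abundances, however, came from mapping to your own assemblies. Every row already belongs to a particular isolate, so there is no second set of labels to reconcile and no need to simulate anything. Go ahead as planned.

1. Sum the mapped reads over each assembly's contigs, applying the same alignment filters to all samples.
2. If the table is not yet normalised, divide each count by genome length, then by the sum of those values in the sample, to get relative abundance.
3. Attach the FastANI names using the assembly identifier as the key.
4. Plot each isolate against day, showing the variation among bees.

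The SGB names serve only as captions here, and changing one would leave its curve untouched.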